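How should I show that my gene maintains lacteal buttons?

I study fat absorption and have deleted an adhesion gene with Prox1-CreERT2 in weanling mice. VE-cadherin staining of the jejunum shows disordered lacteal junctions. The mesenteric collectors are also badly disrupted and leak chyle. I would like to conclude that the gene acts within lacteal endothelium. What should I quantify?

Most people would first compare button length and spacing between knockouts and controls. That documents the defect but cannot tell you where the gene acts. Lacteals ultimately empty into your leaking collectors, and collector damage alone can disturb junctions in genetically normal capillaries. In young ear skin this can happen in a fortnight with no extra insult.

Separate the two sites genetically. Find a driver that hits mesenteric collectors and misses lacteals, verifying this with a reporter in the gut at your dosing age. Then measure button length, spacing and orientation per mouse against tamoxifen-treated control littermates. If unrecombined lacteals are still disordered, your Prox1 result cannot prove a lacteal role, though it does not exclude one. To make that claim, you need defects after sparse or lacteal-restricted deletion that leaves collectors healthy.

The evidence is thinner in intestine, where collector failure is a proposed explanation for lacteal damage. Check it by sampling earlier to see which segment changes first and by following drainage of a fluorescent lipid.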